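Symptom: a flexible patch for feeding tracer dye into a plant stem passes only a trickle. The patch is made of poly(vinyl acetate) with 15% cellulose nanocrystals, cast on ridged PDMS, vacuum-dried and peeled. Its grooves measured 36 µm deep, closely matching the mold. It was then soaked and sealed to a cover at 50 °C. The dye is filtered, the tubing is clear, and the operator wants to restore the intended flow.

Likely cause: the grooves flattened during sealing. Simply cast films copy the mold well but lose half to three quarters of their depth on soaking and bonding.

Remedy: remake the patch, leaving the dried film on its mold. Heat-press both between PTFE sheets at 90 °C for one hour, then cool and demold. Press the cover on its slab too. No pressure is established, so use the lowest that lets test pieces survive bonding. Verify depth in bonded cross-sections. Keep widths near 50 µm for implanted patches, because wider wet roofs can stick to the floor.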